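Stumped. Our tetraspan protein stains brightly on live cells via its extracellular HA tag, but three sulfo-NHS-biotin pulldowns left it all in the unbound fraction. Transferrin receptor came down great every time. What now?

Most likely your protein has no accessible extracellular amines. Sulfo-NHS reagents need a lysine or free N-terminus, but tetraspan proteins usually have both termini inside and small or compact loops, and the HA tag contains no lysine. Your live staining supports surface expression. Transferrin receptor shows the procedure works, but can't tell you whether your protein can be labeled.

Check the loops for lysines on a predicted structure of your exact construct. If there are none, or only ones likely to react poorly because they are buried, close to the membrane or salt-bridged, stop repeating the pulldown. I'd quantify with the tag instead: stain live cells with anti-HA for 30 to 45 minutes on ice and run flow cytometry with a viability dye and untransfected control. Stain a fixed, permeabilized sample in parallel for total expression.

If you need a blot, bind anti-HA to intact cells on ice, wash well, lyse in mild detergent and capture on protein G. For a glycosylated protein, mild periodate oxidation followed by aminooxy-biotin also works. Adding a lysine beside the tag is another option, though you'd need to recheck trafficking.

If the loops have plenty of exposed lysines, the surface pool may simply be a small share of the total, which can still stain brightly. Load 10 to 20 times more cell equivalents of eluate than input to look for it.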